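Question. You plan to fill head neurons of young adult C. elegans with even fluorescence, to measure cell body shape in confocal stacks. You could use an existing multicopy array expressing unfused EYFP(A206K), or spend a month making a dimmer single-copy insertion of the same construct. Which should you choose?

Model answer. The measurement relies on an abundant label behaving passively. Labels can alter molecular contacts, as when tagging two bacterial shell proteins at the same end weakens their apparent association, for unknown reasons. Here, a label that gathered into clumps would give a patchy fill and unreliable outlines.

That requires a fluorophore inclined to cluster in these cells. Such is mNeonGreen, which forms largely immobile foci even at single copy, so its puncta need a tag-only control and a fluorophore swap. This array, however, encodes EYFP with the monomerising A206K substitution, which stays diffuse in these neurons even when overexpressed. Use the existing array, keep the images unsaturated, and measure the outlines as usual.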